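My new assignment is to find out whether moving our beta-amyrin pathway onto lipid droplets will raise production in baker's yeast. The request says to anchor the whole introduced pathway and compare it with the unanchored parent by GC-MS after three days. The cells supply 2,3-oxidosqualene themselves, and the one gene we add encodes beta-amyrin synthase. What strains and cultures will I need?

The words "whole pathway" make me pause. With several enzymes on droplets, yield can be less than half that of the best single fusion, and a parent control would conceal it. Since labs see different outcomes, I would check any such combination against a strain with one anchor.

But I count just one introduced enzyme here. Anchoring the whole pathway already gives me a single fusion, and there is no combination to test. The parent is the right control.

I'll put the anchor on a terminus the synthase tolerates and keep the hinge intact. Its substrate is hydrophobic, so I'll face it inward. Microscopy will tell me whether it reaches the droplets, and a blot after proteinase K treatment of a gentle lysate will tell me whether it is protected as intended.

The promoter and copy number must stay the same as in the parent. I'll grow three cultures of each strain together, extract them with an internal standard and compare titers. I'm ordering the one construct and running the comparison as requested.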